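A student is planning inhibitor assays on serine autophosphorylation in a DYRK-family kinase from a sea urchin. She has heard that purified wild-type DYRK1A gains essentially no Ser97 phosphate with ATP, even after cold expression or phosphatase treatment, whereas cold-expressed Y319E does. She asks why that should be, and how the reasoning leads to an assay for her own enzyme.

Write the signal as B + fG, where B is pre-existing phosphate, G the gain with ATP, and f the fraction uninhibited. Then f = (compound − no ATP)/(vehicle − no ATP), which requires G above zero.

Ser97 is phosphorylated during folding, so mature wild type has essentially no G. Cold lowers B. Now assume, as is likely but unproven, that a phosphotyrosine must come first. Cold may suppress that too, and glutamate would replace it, restoring G.

Her kinase may differ. She should try the corresponding cold-expressed mutant beside wild type, screen only if it is soluble, starts low and gains phosphate, and confirm hits on wild type in cell-free translation.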